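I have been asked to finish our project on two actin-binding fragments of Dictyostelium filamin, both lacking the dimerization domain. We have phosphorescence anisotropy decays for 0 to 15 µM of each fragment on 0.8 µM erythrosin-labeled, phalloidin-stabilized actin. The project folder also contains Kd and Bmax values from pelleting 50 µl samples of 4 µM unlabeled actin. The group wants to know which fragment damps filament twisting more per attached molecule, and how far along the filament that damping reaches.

Both answers depend on how much fragment was attached in the cuvette, and nobody has measured that. I could calculate it, but those Kd and Bmax values are apparent constants that may not survive a fivefold dilution of actin. If I overestimate occupancy twofold, I halve the effect per molecule and roughly halve the reach, in every replicate alike. I still need to account for ligand depletion, but that cannot rescue an overestimate, since ignoring depletion underpredicts binding at lower actin.

The evidence for such failures is slim and their mechanism is unknown, so I have no correction factor to apply. One fragment could also behave while the other does not. I need to measure both.

1. I will repeat the cosedimentation at 0.8 µM actin with the cuvette's label, phalloidin, buffer and temperature. Using 250 µl keeps the amount of actin per tube unchanged.

2. I will span 0 to 15 µM fragment and take v, the molecules bound per protomer, from these spins alone. Overlaying the old predictions will show whether anything we have concluded needs revising.

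3. I will turn initial and final anisotropies into angles with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

4. I will plot θ against v and fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 belongs to bare actin and θsat to saturated actin. The exponent n approximates the protomers affected per molecule. Unless the curve clearly beats a line, I will not claim cooperativity.

5. I will report θ0 − θsat and n separately, because their product, the effect per molecule at low occupancy, hides whether damping is deeper or spreads further.

6. I will look for bundles by turbidity and by FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control, remembering that loose bundles can escape FRET.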